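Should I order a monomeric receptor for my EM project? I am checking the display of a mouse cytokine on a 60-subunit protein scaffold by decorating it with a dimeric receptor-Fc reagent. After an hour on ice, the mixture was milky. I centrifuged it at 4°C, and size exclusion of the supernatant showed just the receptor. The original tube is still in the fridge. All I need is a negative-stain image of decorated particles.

Before ordering, bring some of that pellet to room temperature in your binding buffer. Your cold spin cannot distinguish permanent crosslinking from reversible precipitation. BAFF 60-mer with atacicept drops out on ice yet redissolves into coated particles when warm, although whether your pair does so needs testing. If it clears, dissolve the remainder and do the clarification, chromatography and fraction collection at room temperature. Confirm both components in the early peak, and image it beside undecorated scaffold. If it stays cloudy, try dilution, a larger receptor excess or the monomer.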